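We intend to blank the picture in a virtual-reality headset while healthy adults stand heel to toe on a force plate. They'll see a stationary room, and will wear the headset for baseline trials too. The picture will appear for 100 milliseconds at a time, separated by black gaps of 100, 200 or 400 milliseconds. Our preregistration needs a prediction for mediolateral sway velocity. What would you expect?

The headset's weight shouldn't bias the comparison, as it's there at baseline as well. The part to think through is that your conditions differ in two ways although you type in only one number. An outcome pushed up by one of those changes and down by the other can stay level, or even run backwards.

Longer gaps remove the picture for 50%, 67% and 80% of the time, but they also reduce the interruptions from 5 to 3.3 to 2 per second. If rapid switching disturbs balance in its own right, your shortest gap will be harder than it looks. You could predict a steady climb, fail to find it, and infer that the virtual scene contributes little to balance.

With strobe goggles, this timing scheme doesn't yield ordered doses of disruption. During single-leg stance on firm ground, healthy sway increases substantially by about 50% occlusion and then changes little. In chronic ankle instability there is weak evidence that the faster setting is actually worse. Nobody has established whether flicker or a shift away from using vision is responsible, and your display and stance are different, so a plateau is only my suspicion.

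Preregister an increase over baseline, with two-sided comparisons among the gaps as categories. Counterbalance their order and include an eyes-closed reference. Then add 200 milliseconds visible with 200 black, giving 50% occlusion at 2.5 Hz. If switching rate matters, that should differ from your 5 Hz condition despite hiding the same fraction.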